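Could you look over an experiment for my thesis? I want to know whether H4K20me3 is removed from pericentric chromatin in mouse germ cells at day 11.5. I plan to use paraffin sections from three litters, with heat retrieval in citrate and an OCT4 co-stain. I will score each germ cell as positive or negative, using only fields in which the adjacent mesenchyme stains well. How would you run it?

Add a fixation step after dewaxing: 30 minutes at 37 °C, on the slide. Routinely prepared germ cells at this stage can look negative although they retain reduced H4K20me3. Citrate retrieval alone does not prevent this, and bright mesenchyme does not exclude it.

Post-fix a neighbouring section for 10 minutes at room temperature, then stain and image both identically. Signal seen only after the longer treatment means the blank was an artefact. Check nuclear spreads too, since extra fixation misses some targets. If either reveals H4K20me3, score it as retained.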